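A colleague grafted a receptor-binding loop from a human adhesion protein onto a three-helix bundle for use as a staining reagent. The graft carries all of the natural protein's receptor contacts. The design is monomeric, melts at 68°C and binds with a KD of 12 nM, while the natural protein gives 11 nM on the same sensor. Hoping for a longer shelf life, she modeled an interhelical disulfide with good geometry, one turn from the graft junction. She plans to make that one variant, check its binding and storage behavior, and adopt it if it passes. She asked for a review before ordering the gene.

Order the single variant and test it as planned.

A wider search matters when a graft binds much more weakly than its contacts should allow. Even a bundle melting near 70°C can have shifted or splayed helices that hold the motif in the wrong shape. In a simple model, apparent KD = intrinsic KD / f, where f is the fraction in the binding-competent conformation. When f is small, a disulfide joining the far ends of the motif-bearing helices may improve affinity more than tenfold, so several locations deserve a trial.

This design keeps every receptor contact and already matches the natural protein on the same sensor. The natural protein is therefore the right benchmark, and there is no shortfall to suggest a badly positioned loop. Choosing a site by its geometry is reasonable for a storage project.

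1. Confirm that the chosen pair has a Cβ separation of about 3.5–4.5 Å and a modeled χ3 near ±90°. Neither cysteine should replace a receptor contact or a residue that shapes the loop.
2. Purify the variant and confirm that the bond has formed. Use a nonreducing gel and size exclusion to exclude disulfide-linked dimers, which can distort binding measurements.
3. Measure binding alongside the parent, because any new crosslink can strain a motif. Scout first, then center a twofold series on each protein's estimated KD, allowing enough dissociation time to fit the off-rate.
4. Measure the melting temperature, and store both proteins under the intended conditions. Compare their remaining monomer and binding activity at intervals.
5. Adopt the variant if it keeps the parent's affinity and off-rate and stores better. If it fails, move to the next pair with good geometry.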